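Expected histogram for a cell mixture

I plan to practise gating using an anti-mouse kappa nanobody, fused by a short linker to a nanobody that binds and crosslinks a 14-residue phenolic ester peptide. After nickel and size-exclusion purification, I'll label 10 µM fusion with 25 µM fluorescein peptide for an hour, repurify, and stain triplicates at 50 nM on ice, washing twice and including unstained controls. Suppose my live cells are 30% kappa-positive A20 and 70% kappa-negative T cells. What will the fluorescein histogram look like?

A20 cells display surface immunoglobulin with mouse kappa light chains, so the fusion should carry fluorescein to them and leave the T cells near background. A 2.5-fold excess of peptide at micromolar concentrations favours occupation of the labelling nanobody, and crosslinking keeps the label attached through dilution and washing.

One concern is that the fusion partner could obstruct the kappa-binding site, or that the ester could acylate a lysine near it. However, nanobodies fold independently and generally work in tandem. Peptide binding also holds the ester beside its intended partner at an effective concentration far above the roughly 15 µM left free, so stray acylation should be minor within an hour. Staining at 50 nM should leave a useful margin for a high-affinity binder, and most of the activity would have to be lost to merge the peaks.

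The purification and buffers could also affect the signal. Nickel can quench fluorescence and imidazole can consume active esters, but size exclusion removes both before labelling, and repurification removes free peptide. Fluorescein dims in acid, but neutral buffer and ice keep it bright by limiting uptake into endosomes. Two cold washes should remove little tightly bound fusion. Mouse serum or mouse kappa antibodies would compete for binding, but neither is in the plan, and the fusion has no Fc region to engage A20 Fc receptors.

After gating on live single cells, the histogram should show two peaks on a logarithmic or biexponential axis. About 70% of events, the T cells, should lie at or slightly above the unstained background. About 30%, the A20 cells, should form a distinctly brighter peak, as a rough estimate one to two decades higher, depending on surface immunoglobulin density and the instrument. The 70:30 ratio applies to peak areas rather than heights, and the gate belongs in the valley between them.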